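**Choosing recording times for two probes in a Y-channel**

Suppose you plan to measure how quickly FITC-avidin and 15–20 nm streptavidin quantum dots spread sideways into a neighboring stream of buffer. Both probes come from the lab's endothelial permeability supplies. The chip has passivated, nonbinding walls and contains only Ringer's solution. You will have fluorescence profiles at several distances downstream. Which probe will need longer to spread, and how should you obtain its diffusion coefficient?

**What to expect.** The dots will need longer. Size gives the wrong order of readings in a different situation, when rat microvascular endothelium covers a biotinylated capture substrate. There, streptavidin dots show roughly four times avidin's apparent baseline permeability. Your chip has no cells and no binding surface, so it measures free diffusion, and ordinary size ranking applies.

**What to do.** Estimate each coefficient from the Stokes–Einstein relation, D = kT/(6πηr), where k is Boltzmann's constant, T is absolute temperature, η is viscosity and r is hydrodynamic radius. The dots should diffuse roughly two to three times more slowly than avidin.

Subtract a buffer-only background and fit each profile to an error function to obtain its width, σ. Convert downstream distance to time using the mean flow velocity, working well beyond the inlet. Plot σ² against time and halve the slope to get D.

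If the dot profile is too narrow to fit, reduce the flow. Set your recording conditions by size, allowing the dots about three times the residence time.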